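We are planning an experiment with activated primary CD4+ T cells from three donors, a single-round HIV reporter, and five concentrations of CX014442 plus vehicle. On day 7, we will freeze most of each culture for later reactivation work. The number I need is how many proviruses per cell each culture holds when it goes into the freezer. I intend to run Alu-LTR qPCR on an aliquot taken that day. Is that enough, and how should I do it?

Yes, that harvest is enough. A late sample misleads in these cells when it is used to infer how much integration the drug initially prevented. Untreated copies fall sharply between days 3 and 7, while copies stay stable with CX014442 above its IC50, so the drug appears weaker with time.

You are asking how many proviruses are present at freezing. Any loss or late gain before that moment is part of your answer, whatever produced it. An earlier sample would describe a population that you are not going to freeze.

1. On day 7, mix each culture well and remove the DNA aliquot from the same suspension that you will bank. This makes the measurement representative of the frozen cells.
2. Extract genomic DNA from replicate cultures for vehicle and all five concentrations, keeping the donors separate.
3. Run nested Alu-LTR qPCR with an integrated-copy standard. This assay suits your question better than imaging or total viral DNA measurements, which also count unintegrated forms.
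4. Include uninfected cells and a reaction without Alu primers. Use these to estimate and subtract background, including any signal from remaining unintegrated DNA.
5. Measure CCR5 in the same extracts. A diploid cell has two copies, so proviruses per cell equal corrected Alu-LTR copies ÷ (CCR5 copies ÷ 2).
6. Report the mean and spread for each donor and concentration. Where a signal cannot be distinguished from background, record it as below the detection limit.
7. Multiply proviruses per cell by the number of cells in each vial if you need the total for planning the reactivation work.

Label the values as proviruses per cell on day 7, and compare them directly across concentrations. Go ahead with your single harvest on the day of freezing.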